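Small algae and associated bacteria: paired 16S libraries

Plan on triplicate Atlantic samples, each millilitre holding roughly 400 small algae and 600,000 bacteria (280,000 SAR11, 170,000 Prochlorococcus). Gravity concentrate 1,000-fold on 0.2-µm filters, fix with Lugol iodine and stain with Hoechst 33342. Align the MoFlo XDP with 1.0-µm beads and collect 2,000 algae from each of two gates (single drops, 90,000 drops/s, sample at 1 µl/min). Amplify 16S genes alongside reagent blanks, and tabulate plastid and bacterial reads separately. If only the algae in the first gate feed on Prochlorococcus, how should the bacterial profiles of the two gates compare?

With 1,500 bacteria for every alga, I first want to know how many will share a sorted drop by chance. Assuming full recovery, the concentrate holds 600,000 bacteria per microlitre, so 1 µl/min delivers 10,000 per second. Across 90,000 drops, that is about 0.11 per drop. My 2,000 drops would then carry roughly 220 free bacteria, including 100 SAR11 and 60 Prochlorococcus. That is an upper estimate, because single-cell sorting rejects drops with detected neighbours, and Hoechst should make many of those bacteria detectable.

Would this background really be the same in both gates? It depends on the sample volume per drop, and both gates use the same concentrate, settings and number of drops, so it should. It amounts to at most about 0.03 Prochlorococcus per alga. If just a tenth of the first gate's algae carry one prey cell with amplifiable DNA, they add 200 cells, lifting the Prochlorococcus to SAR11 ratio from about 0.6 to about 2.5. Chance passengers would obscure feeding only if no more than a few percent of the algae held prey.

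I also wonder about plastid 16S copy number, which can differ between the algae and would distort bacterial reads expressed as a share of all reads. Tabulating the two separately deals with that, and SAR11 gives me an internal marker of seawater carryover. The blanks cover reagent contaminants, which matter at this low input.

I therefore expect the first gate's bacterial profile to be clearly enriched in Prochlorococcus, and dominated by it if many of the algae carry prey. The second should show a sparse, seawater-like background, with SAR11 generally exceeding Prochlorococcus, plus any partners of its own and some reagent taxa. A few Prochlorococcus reads there would not imply feeding. The signal is the excess in the first gate, and this design should reveal it.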